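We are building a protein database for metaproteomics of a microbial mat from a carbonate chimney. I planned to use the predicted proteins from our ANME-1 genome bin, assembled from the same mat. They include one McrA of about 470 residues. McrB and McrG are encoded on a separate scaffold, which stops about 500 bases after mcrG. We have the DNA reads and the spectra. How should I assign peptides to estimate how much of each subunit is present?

Predicted proteins include only what the gene caller recognized, and a gene cut off by a scaffold end may be left out entirely. Some ANME-1 encode full-length McrA beside mcrBG and a very similar version, about 100 residues shorter, elsewhere. Your database could therefore credit the short protein with peptides from the missing long one.

Before assigning anything, translate those last 500 bases in every frame and compare them with full-length ANME-1 McrA. Then see whether the short gene lies clear of its scaffold ends, between XerC/XerD-type integrases. Align it and any recovered piece to the reference. Complementary pieces suggest one split gene, while repeated positions with distinct flanks suggest two genes. Use spanning reads and the assembly graph to test the junctions, and compare scaffold coverage and affiliation.

If two loci are supported, add the fragment and a labeled full-length reference to the database, and quantify shared peptides as one protein group. Only metagenomic assemblies document this arrangement so far, and long reads could confirm yours. The short protein's function is unknown, so do not infer impaired methane oxidation.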